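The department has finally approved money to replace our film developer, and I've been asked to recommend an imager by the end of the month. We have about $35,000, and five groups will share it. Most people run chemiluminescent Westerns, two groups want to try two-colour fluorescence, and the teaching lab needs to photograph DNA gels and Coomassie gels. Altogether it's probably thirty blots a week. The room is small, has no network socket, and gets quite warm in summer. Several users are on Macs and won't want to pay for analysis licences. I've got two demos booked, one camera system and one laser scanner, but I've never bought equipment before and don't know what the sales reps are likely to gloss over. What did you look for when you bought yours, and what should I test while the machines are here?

I'd choose a cooled camera system with fluorescence. It covers all your uses, whereas laser scanners excel at fluorescence but may handle chemiluminescence or gels poorly and often exceed your budget. The Bio-Rad ChemiDoc MP, Thermo iBright FL1500 and Azure's fluorescent models are worth getting quotes for.

During the demos, I'd check these things:

1. Image your own twofold dilution series and a difficult blot, comparing sensitivity with film and checking linearity and saturation warnings.
2. Try a two-colour blot on low-fluorescence PVDF, ideally at 700 and 800 nm, looking for background and bleed-through.
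3. Photograph DNA and Coomassie gels, confirming that every tray and filter used is in the quote.
4. Take a five-minute blank exposure in your room to reveal noise, and get the maximum operating temperature in writing.
5. Export 16-bit TIFFs by USB and open them on a Mac in Fiji, which is free. Confirm that everything works offline.
6. Let a novice use it unaided, and check the footprint with the drawer open.

Reps tend to gloss over service costs, licence limits and optional modules, so ask for a five-year total and negotiate a three-year warranty. Ex-demo units can be good value. The scanner only wins if quantitative fluorescence will become your main use and you have another way to photograph gels.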